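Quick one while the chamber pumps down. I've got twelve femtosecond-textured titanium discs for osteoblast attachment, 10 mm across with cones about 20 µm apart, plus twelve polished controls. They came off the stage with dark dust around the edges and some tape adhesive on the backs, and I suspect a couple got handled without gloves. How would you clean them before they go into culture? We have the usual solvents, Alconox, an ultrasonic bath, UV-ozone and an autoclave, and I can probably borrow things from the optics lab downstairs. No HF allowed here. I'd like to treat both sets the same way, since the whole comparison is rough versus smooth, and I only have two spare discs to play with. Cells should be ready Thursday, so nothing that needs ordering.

I'd sonicate both sets identically, in separate beakers. Titanium cones are sturdy, and the dark dust is ablation debris you want gone before culture.

Swab off the adhesive with acetone. Then sonicate face up for five minutes each in acetone, warm 1% Alconox, three changes of deionized water, and ethanol. Try a textured spare first, repeating until a damp swab comes away clean, and compare it before and after, ideally by SEM.

Rinse in ultrapure water, dry, and autoclave at 121 °C for 20 minutes on Wednesday. Titanium grows more hydrophobic in storage, so give every disc 15 minutes of UV-ozone on Thursday, handling aseptically. If you can't keep that sterile, do it before autoclaving. Soak the discs in medium for an hour before seeding to clear air between the cones.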